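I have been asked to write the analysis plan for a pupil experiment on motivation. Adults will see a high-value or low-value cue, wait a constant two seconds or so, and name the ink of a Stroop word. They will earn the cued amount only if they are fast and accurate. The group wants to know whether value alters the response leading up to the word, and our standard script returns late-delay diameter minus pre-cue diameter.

My main concern is that script. In this kind of task its score shows no reward effect, although pupils dilate faster around the word after high-value cues. If I ran nothing else, I would hand back a false negative. I need the slope.

Before recording starts, I will make sure the cues have the same luminance and each ink appears equally often at each value, so that light cannot produce the difference. I will also keep the performance requirement. With it I can expect a moderate to large slope effect, whereas random payment would leave little or none.

Once blinks are dealt with, I will align trials to the word and make one average per person per value. I will fit a straight line to each from −700 to +300 ms, then test the high-minus-low slope differences against zero. I am sticking to averages because the advantage has yet to be demonstrated for single trials.

My window includes time when the word is visible, so I will rerun it from −700 to 0 ms. If the effect holds, it was there before the word and I keep the whole window. If it needs the last 300 ms, I have to confirm that the targets really were matched before I call it preparation. If their brightness turns out to differ, I would first try cutting off near +200 ms, without counting on that to remove the light reflex.

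I should avoid claiming that rate is special. Size within 50 ms of onset, too soon for the word to affect it, also picks up reward when the baseline is the 500 ms before the word. Perhaps looking later from a closer reference is all that matters.

I will register slope as primary and list the script's usual score as secondary.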